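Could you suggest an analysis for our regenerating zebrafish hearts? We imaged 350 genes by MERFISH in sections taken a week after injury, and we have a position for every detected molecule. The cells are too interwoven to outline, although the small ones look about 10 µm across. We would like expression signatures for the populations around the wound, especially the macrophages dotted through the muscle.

A quick analysis on cell-sized squares could report individual genes as cell types, because such squares hold too few transcripts for markers to covary. Run independent component analysis on normalized counts from 40 µm squares first. It unmixes overlapping signals, so scattered macrophages can still yield a multigene signature. Hearts may need a different width, so repeat from 10 to 90 µm. In each component, count genes whose loadings lie at least three standard deviations from the mean. Stay comfortably above the width where one-gene components multiply, while keeping the wound border resolved.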